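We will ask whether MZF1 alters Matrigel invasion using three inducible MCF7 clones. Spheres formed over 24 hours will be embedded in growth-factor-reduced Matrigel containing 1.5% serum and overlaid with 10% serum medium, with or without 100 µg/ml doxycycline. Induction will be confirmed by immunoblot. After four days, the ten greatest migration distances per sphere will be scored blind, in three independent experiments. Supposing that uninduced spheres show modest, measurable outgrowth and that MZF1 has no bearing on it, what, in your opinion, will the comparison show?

What does migration distance respond to? Cells have to stay healthy, multiply and push or digest their way through the gel, so anything impairing those processes will shorten it. If MZF1 does nothing, my two arms still differ by doxycycline, and 100 µg/ml is roughly 200 µM, some fifty to a thousand times the usual inducing dose.

Could that matter over four days? Doxycycline inhibits mitochondrial translation at a few µg/ml and slows proliferation at tens of µg/ml. It also inhibits matrix metalloproteinases at tens to hundreds of micromolar. Serum binding and decay will reduce the free concentration, but I doubt they would remove such an excess, and a small molecule will readily penetrate the gel. Even if these cells rely little on proteases, the metabolic effect remains.

Would the checks expose this? The immunoblot would confirm induction, and all three clones would probably agree because all receive the same drug. Since baseline outgrowth is measurable, there is room for it to fall, and the result would look like reproducible suppression by MZF1.

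I therefore expect shorter migration distances, and probably smaller spheres, with doxycycline, even though MZF1 has no effect. I would first check whether 100 ng/ml was intended, then titrate to the lowest dose that induces well, probably 0.1 to 1 µg/ml. I would also run parental or empty-vector spheres with and without that dose, check viability, and credit MZF1 only with a change beyond theirs.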